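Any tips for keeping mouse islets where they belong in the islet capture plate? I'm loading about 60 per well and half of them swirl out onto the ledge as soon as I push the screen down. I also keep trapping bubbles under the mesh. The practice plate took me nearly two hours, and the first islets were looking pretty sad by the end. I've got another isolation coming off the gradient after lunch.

The biggest help is to get the islets settled in the central depression under a small volume, then lower a thoroughly wet screen slowly. Swirling usually comes from medium being pushed aside too quickly, and bubbles from dry mesh or air caught under the ring.

For this afternoon, I'd do it this way:

- Put the screens in warm assay medium now and tap off any clinging air. Warm the rest of the medium too, since cold medium releases bubbles as it heats.
- Let the new islets recover in culture medium for at least an hour or two, or overnight if the experiment allows. Count them into batches beforehand and keep them in the incubator.
- Start with about 100 µl per well. Let each batch sink to the end of the tip, deliver it into the depression in 10 to 20 µl, and wait a minute or two. Nudge strays in under the dissecting scope.
- Pick up a wet screen with the insert tool, ring up and mesh down. Ease it through the liquid, pause, then press straight down to seat it and release without twisting.
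- Check for bubbles immediately. If a gentle tap doesn't shift one, lift the screen with fine forceps, check it for stuck islets, rewet it and reseat it. Then top up slowly down the wall to 500 µl.

Work four to six wells at a time, ideally with someone passing you the counted batches, and aim for 30 to 45 minutes overall. Spread your groups across the loading order so that waiting time doesn't look like a treatment effect.

Try two wells with leftover practice islets before lunch. If they still escape, reduce the starting volume to about 50 µl. Remove any left on the ledge and photograph each well so you can normalize to what was actually captured. If it's still slow, run fewer wells with healthy islets.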